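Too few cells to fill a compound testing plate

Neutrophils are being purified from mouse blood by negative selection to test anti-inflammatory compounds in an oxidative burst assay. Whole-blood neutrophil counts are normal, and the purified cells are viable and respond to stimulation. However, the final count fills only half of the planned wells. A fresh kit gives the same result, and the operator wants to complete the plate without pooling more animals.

Treat the donors to deplete their platelets before the next bleed. Neutrophils in mouse blood are often coated with platelets, which probably causes the kit to capture them. Extra washes will not rescue these cells, because the platelets stay attached.

Obtain ethical approval, then administer intravenous anti-GPIbα at approximately 2 µg/g. Allow several hours to a day, and use CD41 to confirm that less than a tenth of the platelets remain. Treated mice bleed easily, so restrain them gently. Strains expressing human FcγRIIA need close observation for shock or thrombosis.

A gain of two- to threefold is possible but not firmly established. Validate it alongside isotype-injected donors, calculating recovery as final neutrophils divided by those in the starting blood. No effect on downstream assays has been reported, but check purity, viability, CD62L, CD11b and both resting and stimulated burst before testing compounds.

This remedy is unsuitable if few Ly6G-positive cells in untreated blood stain for CD41, if the compounds target native platelet-neutrophil complexes, or if platelets are needed from the same animals.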